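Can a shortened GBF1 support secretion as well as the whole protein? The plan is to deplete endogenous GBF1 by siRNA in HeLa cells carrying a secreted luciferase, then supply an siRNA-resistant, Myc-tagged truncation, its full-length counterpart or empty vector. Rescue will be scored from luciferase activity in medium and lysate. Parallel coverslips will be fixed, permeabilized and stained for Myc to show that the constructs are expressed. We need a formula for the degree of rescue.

Begin by asking which measurements enter the answer. When the answer is Golgi targeting, fixed cells can mislead: one GBF1 truncation can appear normal with most of its targeting gone, while others sometimes lose real targeting on fixation. Findings differ between labs, so a targeting claim needs checking against the Golgi's live share of fluorescence. Here the coverslips establish only expression, and the score can be derived without them.

1. Give all wells fresh medium and incubate for the same interval. Living cells release an amount of reporter M and retain an amount L.
2. Collect the medium and lyse the cells. Read both within the assay's linear range, subtract the appropriate blanks, and scale each reading to the whole sample volume.
3. Assume that, in matched buffers, a unit of reporter gives the same light output k in either sample. This is the assumed step, and it makes the two totals kM and kL.
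4. Form the secreted fraction, F = kM/(kM + kL) = M/(M + L). The light yield cancels, as does cell number, which scales both amounts together.
5. Empty-vector wells define secretion without rescue, and full-length wells define the reference rescue. The truncation's relative rescue is therefore R = (F for truncation − F for empty vector)/(F for full length − F for empty vector).
6. Repeat across independent transfections. Each time, confirm depletion and use the Myc stain to see that both constructs are expressed, with empty-vector cells as the negative control.

Every term in R comes from wells that never met fixative, and none describes where Myc staining lies within a cell. Processing could sharpen or abolish the Golgi pattern on the coverslips and R would stay the same.

Use the ordinary fixed stain as planned. Read R near one as secretion restored to the full-length level, and R near zero as a failure to rescue.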